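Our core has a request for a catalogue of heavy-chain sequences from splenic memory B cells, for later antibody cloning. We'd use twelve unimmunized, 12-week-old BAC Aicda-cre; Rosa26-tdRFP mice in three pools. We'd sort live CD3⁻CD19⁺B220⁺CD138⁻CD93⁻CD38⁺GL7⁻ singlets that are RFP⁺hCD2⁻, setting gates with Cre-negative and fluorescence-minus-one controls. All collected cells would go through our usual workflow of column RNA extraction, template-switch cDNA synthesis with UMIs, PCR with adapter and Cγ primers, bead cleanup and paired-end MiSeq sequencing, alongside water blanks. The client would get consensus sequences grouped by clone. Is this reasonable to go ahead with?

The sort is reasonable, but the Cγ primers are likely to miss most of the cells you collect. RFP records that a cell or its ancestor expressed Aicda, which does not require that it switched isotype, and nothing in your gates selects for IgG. Are the cells left out ones that the client could trust as memory? Some will be IgM memory, but naive cells can also carry RFP after brief Aicda expression during development. That comes from a small amount of experimental data and does not follow from the markers. It is not seen equally everywhere, so a project counting memory cells would need to check its own transitional-cell labelling.

Your readout does not depend on that number. Naive cells have not switched, so they offer no template for Cγ primers, and the sequences will come from IgG cells. Your gates already remove germinal centre cells and plasma cells, leaving IgG memory as the expected source. The primers therefore supply the specificity that the label alone may lack.

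I would go ahead with the mice, sort and library workflow unchanged. Tell the client that the catalogue covers IgG memory only, and that young, unimmunized animals may yield a fairly short list of clones.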